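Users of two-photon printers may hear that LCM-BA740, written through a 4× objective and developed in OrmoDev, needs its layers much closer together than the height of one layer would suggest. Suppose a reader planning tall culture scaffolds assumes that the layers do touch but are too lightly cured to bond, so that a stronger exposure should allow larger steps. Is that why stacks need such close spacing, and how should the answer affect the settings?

The effect itself is well defined. At 80 mW and 50 mm/s, a developed single layer is roughly five times higher than the usable distance between layers. Tall blocks built with overly large steps come out of development low, deformed or absent.

The reason is less certain. Most likely the layers share too little overlap to stay together in the developer, but it has not been settled whether they bond weakly or never meet as predicted. Weak bonding is thus one possibility, and the remedy the reader draws from it fails regardless. Raising the power does not redeem large steps, nor does slowing the scan within 50–200 mm/s. More exposure is the right response when even an isolated layer washes away.

The choice of spacing is the same under either explanation. Use the largest step that yields whole, developed multilayer blocks close to their intended height, remembering that finer steps and greater power can make them too tall. For blocks a few hundred micrometres high, written at 80 mW and 50–200 mm/s, set the step to 30 µm or less.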